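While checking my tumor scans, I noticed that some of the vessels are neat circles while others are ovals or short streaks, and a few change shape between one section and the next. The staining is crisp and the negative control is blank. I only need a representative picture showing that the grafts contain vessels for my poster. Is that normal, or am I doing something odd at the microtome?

That's normal, and your microtome technique sounds fine. Vessels are tubes running in all directions, so one cut straight across gives a circle, one cut at an angle gives an oval, and one cut lengthwise or grazed gives a streak. Tumor vessels twist and branch a lot, which is why they change shape between sections. With crisp staining and a blank negative control, you can use the scans you have.

For the poster:

- Choose a typical area of viable tumor, away from folds, necrosis and surrounding host tissue, so the vessels are clearly inside the graft.
- Use a view equivalent to a 20x objective, with several vessels and ideally an open lumen or two. Red cells inside make it especially convincing.
- Export from the scan at 300 dpi at the final print size, since screenshots often print poorly. Keep any brightness adjustment uniform across the image.
- Add a 50 or 100 µm scale bar and two or three arrowheads. If there's room, a small overview can show where the field came from.

A caption such as "Representative section showing vessels within the graft (arrowheads)" is enough, along with the marker, counterstain and scale bar length.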